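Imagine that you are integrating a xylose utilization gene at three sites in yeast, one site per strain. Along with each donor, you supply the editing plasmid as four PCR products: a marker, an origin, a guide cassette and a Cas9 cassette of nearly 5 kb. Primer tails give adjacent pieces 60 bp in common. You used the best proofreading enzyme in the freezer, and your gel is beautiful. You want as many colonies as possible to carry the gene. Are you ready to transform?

A specialist would notice that one piece is longer than 3–4 kb and depends entirely on its last sixty bases at either end. Products that long can have incomplete ends. Lose one overlap and you lose about 1% of the length, which neither your gel nor your spectrophotometer will show. Yeast can still circularize the marker and origin, probably by end joining, so you get colonies without Cas9. This can cost you far more edits than the occasional miscopied base.

So ask whether the ends are there. First, design primers of about twenty nucleotides against the outermost bases of each overlap. Why not use the long primers you already own? They would write the missing sequence back in.

Second, purify and dilute each fragment, and amplify it with the short primers. Set up a tube without template and, if you can, one with correctly assembled plasmid.

Third, read the pattern. A band from the plasmid but none from the fragment points to incomplete ends. No band from either means you must troubleshoot the test. A band from the fragment tells you only that some molecules are intact.

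Fourth, and this matters most, change polymerase for whatever failed. Go back to the original template, try something like PrimeSTAR GXL, and test again. Do this before padding primers or splitting the cassette. Accept a somewhat higher error rate, and sequence plasmids you intend to reuse. Fragments that passed can stay as they are.

Fifth, transform about 50 fmol of each plasmid fragment with 500–1000 ng of each donor fragment.

Finally, divide edited colonies by total colonies. Some background will remain. In unedited colonies, amplify across every plasmid junction. If the two flanking one piece keep disappearing, remake that piece.

The evidence here is narrow, the truncation inferred and its cause unknown, so trust your own counts. You can skip the check with a verified, preassembled plasmid, and it matters less if one easily screened clone will do.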